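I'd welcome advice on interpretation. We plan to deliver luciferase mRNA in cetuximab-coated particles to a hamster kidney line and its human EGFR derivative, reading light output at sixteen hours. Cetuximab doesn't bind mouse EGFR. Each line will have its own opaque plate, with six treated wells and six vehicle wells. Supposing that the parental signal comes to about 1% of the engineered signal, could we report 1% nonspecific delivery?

Most people would first suspect light leaking from bright wells into dim ones, but your separate plates dispose of that.

My concern is that you're equating "nothing added" with "nothing there". A long-cultured stock has its own genetic equipment, whose effects get credited to whatever is being tested. In the yeast W303, for instance, a mutation can fully rescue a division defect, yet fail to do so once the strain's long-broken BUD4 gene is repaired. The reason is unknown, but part of that result belongs to the strain.

In your case, the cells may make hamster EGFR, and the mouse result doesn't tell you whether cetuximab binds it. Any delivery by that route would be the antibody doing its job, and you would report it as a failure of targeting.

Parental hamster kidney cells can stain with an anti-human EGFR antibody, and a residual of just this size can fall tenfold or more with cetuximab. Hamster EGFR is probably responsible, though the evidence is limited to one lineage and a different delivery agent. For now, you could say only "independent of human EGFR". To go further, add blocked wells to both plates, with about 80 µg/mL free cetuximab from an hour before dosing onwards, checking that more inhibits no further and that an isotype antibody has no effect. Estimate nonspecific delivery from the blocked engineered cells, and report any blockable parental signal separately.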